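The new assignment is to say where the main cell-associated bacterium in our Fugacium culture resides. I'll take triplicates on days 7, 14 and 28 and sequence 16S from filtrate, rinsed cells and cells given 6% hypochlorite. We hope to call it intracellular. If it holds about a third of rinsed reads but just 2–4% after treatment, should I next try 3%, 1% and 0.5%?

That series would still ask one measurement to reveal two unknowns: how far the treatment penetrates, and where the target sits. Weakening any stripping agent can preserve more signal either by sparing the interior or by leaving the exterior dirty. Without an independent view, I can't tell which.

At full strength I might wrongly declare this bacterium external. At low strength I might declare it internal merely because I'd stopped cleaning the wall. I'd be picking the answer along with the dose.

Nor would the first result refute our idea. Bacteria living within dinoflagellates can show that very drop. Bleach possibly damages their DNA in place, or an extracellular stage may outnumber the internal one. The evidence is too thin to predict what gentler washes would do.

I'll fix spare cells at each harvest instead, for hybridization with a taxon-specific fluorescent probe and its antisense control. Orthogonal slices through confocal stacks should separate internal from attached bacteria, with electron microscopy as confirmation if available. Pending images, my report will give both read percentages and say that the bacterium is closely associated and its location unresolved.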